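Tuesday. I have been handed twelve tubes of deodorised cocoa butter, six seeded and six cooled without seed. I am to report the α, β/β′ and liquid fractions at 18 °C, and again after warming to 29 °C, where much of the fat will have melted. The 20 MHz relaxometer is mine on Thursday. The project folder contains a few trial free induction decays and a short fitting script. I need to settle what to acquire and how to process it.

Normally I would fit one function per phase, but the Gaussian can swallow β/β′ signal that one sinc misses, inventing α and even reversing the dominant form at 29 °C.

I will therefore record 100 µs of FID plus CPMG echoes and fit only non-negative amplitudes. My α Gaussians, exp[−½(t/T)²], stay within 11–13 µs. For β/β′, I will pool exponentials of 17–45 µs with exp[−½(Bt)²]·sin(At)/(At), spanning A = 0.145–0.190 rad/µs, with B tuned on tempered butter. Further exponentials cover semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s). Normalised class sums give approximate fractions, which I will check by diffraction.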